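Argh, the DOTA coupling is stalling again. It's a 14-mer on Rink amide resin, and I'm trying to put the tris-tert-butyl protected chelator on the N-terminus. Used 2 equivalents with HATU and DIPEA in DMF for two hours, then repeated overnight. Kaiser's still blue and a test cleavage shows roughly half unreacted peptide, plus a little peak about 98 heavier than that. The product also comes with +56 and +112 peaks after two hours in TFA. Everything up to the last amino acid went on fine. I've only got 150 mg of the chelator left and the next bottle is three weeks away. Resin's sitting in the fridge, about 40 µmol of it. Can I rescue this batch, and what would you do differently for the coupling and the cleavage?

Yes, it's probably rescuable. The +98 is almost certainly N-terminal guanidinylation by HATU, which is permanent but minor. The +56 and +112 fit leftover tert-butyl esters, which come off slowly.

1. Wash with 5% DIPEA in DMF, then swell in NMP.
2. Recouple with 69 mg of chelator (3 equivalents), 3 of PyAOP or PyBOP and 6 of DIPEA in about 1 mL of NMP overnight. Neither reagent guanidinylates, and you keep enough for another attempt.
3. Test cleave. If it's still stalled, suspect aggregation and use DIC/Oxyma at 50 °C, or purify what you have.
4. Cleave in TFA/TIS/water (95:2.5:2.5) for four to six hours, adding thiol scavenger for Cys or Met. Retreat with fresh cocktail if needed. A +56 that won't shrink suggests side-chain alkylation.

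Trial the longer cleavage on a few beads first.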